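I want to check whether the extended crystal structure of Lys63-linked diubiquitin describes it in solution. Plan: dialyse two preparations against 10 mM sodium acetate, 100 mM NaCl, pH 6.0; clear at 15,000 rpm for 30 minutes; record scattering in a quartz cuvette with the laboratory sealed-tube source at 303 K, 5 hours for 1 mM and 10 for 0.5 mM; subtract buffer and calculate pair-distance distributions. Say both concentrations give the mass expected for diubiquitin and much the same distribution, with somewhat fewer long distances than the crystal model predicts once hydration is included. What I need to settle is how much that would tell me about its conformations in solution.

The comparison sets a solution average, accumulated over hours, against one static structure, so other differences must be weighed before assigning the discrepancy to conformation.

Radiation damage would not cancel on buffer subtraction. However, a sealed tube delivers orders of magnitude less flux than a synchrotron, and ubiquitin is very stable at 303 K and has no cysteines. Aggregation would raise the apparent mass and add long distances, opposite to the observation. Enough fragmentation to shorten the distribution should lower the mass and worsen with the longer exposure. Neither pattern appears, and comparing early and late frames would be a simple confirmation.

The calculated curve also lacks interparticle repulsion, which can suppress apparent long distances at roughly 17 mg/mL. That effect should approximately halve at 0.5 mM, so matching distributions and correct masses argue against it. The salt screens the protein's modest charge, while dialysis provides a matched buffer.

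Finally, the model must represent the same scattering material. Hydration has been included, and any flexible terminal residues missing from the crystal would tend to make the model too short, so they would not explain this result.

The data would thus show that diubiquitin is, on average, somewhat more compact in solution than the crystal structure, which alone is an inadequate description. A mixture of extended and compact forms is plausible, but scattering cannot distinguish it uniquely from one intermediate shape or a continuous range, nor fix populations or interfaces. The extended form may still be well populated. Paramagnetic NMR measurements between the subunits, fitted alongside the scattering, would help resolve those alternatives.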